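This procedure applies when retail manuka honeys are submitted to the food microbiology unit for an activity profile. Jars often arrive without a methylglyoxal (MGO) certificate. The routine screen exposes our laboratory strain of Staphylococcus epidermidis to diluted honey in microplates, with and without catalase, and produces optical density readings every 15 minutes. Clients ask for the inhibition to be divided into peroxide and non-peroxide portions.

These curves arise as bacteria contend with both MGO and any peroxide generated when honey is diluted. Catalase destroys peroxide, but it can also partly relieve MGO inhibition, for reasons still unproven. Assigning all recovery to peroxide can therefore overstate that portion.

1. Dilute honey to 1–32% w/v, with and without catalase, and inoculate at about 1,000 cells/mL. Add intermediate doses where growth is delayed, typically around 1–4%, because those wells support the calculation.
2. Treat artificial honeys containing 200, 600 and 1,500 mg/kg MGO identically, or match the content when known. This is the decisive control. Catalase-only and peroxide-spike wells cannot expose relief of MGO inhibition.
3. Retain untreated, catalase-only and sugar-only wells as baselines. Use the lowest catalase dose that clears a peroxide spike in honey, to limit side effects. Test the same mass of albumin, since rescue by it suggests protein binding.
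4. Read for 24 hours. Manuka mainly extends lag, so endpoints miss its effect and short runs mistake delay for complete inhibition.
5. Interpolate the time to 10% of the untreated maximum blank-corrected OD. Subtract the time for broth with the same catalase treatment to give D. List non-crossing wells as over 24 hours and exclude them, since they have no measured delay.
6. At each dose, compute P = D(honey) − D(honey + catalase) and R = D(MGO) − D(MGO + catalase). When bracketing, carry through the range of R.
7. Report a peroxide share of roughly (P − R)/D(honey) to P/D(honey). Claim a contribution only when P exceeds R beyond replicate error. Negligible R permits simple subtraction.
8. Verify against measured peroxide production, because this unvalidated adjustment assumes additive delays and similar MGO behaviour in both mixtures.
9. Call the remainder non-peroxide, since other components may contribute. Where growth is all-or-nothing, compare minimum inhibitory concentrations, as there is little delay to divide.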